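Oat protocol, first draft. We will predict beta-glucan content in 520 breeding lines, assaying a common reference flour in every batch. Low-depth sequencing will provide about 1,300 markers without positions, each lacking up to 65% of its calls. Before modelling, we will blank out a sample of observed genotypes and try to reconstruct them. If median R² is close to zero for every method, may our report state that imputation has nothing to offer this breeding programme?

Comments. Reviewers will think first of assay differences between batches, but the reference flour lets you detect and correct those.

The proposed statement makes a larger leap, from the failure of separate estimates to the failure of anything assembled from them. Many barely informative values can still yield an informative total, probably because the little that each knows adds up. In this plan the separate estimates are oat genotypes, and the total is a breeding value. Reconstruction scores could understate what imputation contributes, and the report would commit the programme to weaker selection.

In wheat, barley and maize, multivariate imputation tends to improve most on marker means when missingness is heavy and recovery is worst. A near-zero median R² therefore can't establish that it is useless for prediction. That oats benefit too is only a suspicion, particularly if their gaps are nonrandom. If they do, the following comparison should show higher predictive correlations.

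1. Retain the sparse markers, and impute all lines together by random forest regression, with 100 trees per marker. Omit the assay results and keep values continuous.
2. Make a mean-filled copy as the baseline.
3. Predict beta-glucan from both on identical, repeated folds, checking within subpopulations as well as overall.
4. Choose the method, and word the report, according to those predictions.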